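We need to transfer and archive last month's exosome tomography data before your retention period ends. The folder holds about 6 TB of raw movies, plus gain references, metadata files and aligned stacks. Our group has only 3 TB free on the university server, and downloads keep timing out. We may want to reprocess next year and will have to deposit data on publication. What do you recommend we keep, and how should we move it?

Keep the raw movies, gain references and all metadata, including mdoc files and tilt angles. Drop the aligned stacks, which can be regenerated, but save their alignment parameters.

- Ask us for a retention extension now.
- Compress MRC movies losslessly to TIFF with relion_convert_to_tiff. Integer counting data often shrink severalfold and may fit your 3 TB, but EER, compressed TIFF and gain-corrected floating point files gain little.
- Transfer with Globus or rsync --partial, which can resume. Failing that, ship an 8 TB or larger drive.
- Keep two copies, ideally one on university tape storage.

Verify checksums and reprocess one tilt series before anything is deleted. Consider depositing in EMPIAR early, since it is free and can hold your data for a limited period before publication.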